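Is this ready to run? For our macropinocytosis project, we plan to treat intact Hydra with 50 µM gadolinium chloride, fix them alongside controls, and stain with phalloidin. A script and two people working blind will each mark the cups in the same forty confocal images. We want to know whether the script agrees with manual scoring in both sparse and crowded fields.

Counting an early stage always makes me ask whether it is standing in for a later one, because failures in between would inflate the apparent success. Bacillus spores, for instance, can retain a plasmid's marker without displaying its fluorescent protein. Your treatment has such a gap: it markedly increases cups in intact Hydra, with no detectable increase in filled macropinosomes after a 20-minute dextran pulse.

That misleads only when the conclusion concerns uptake. Yours concerns agreement between scorers looking at identical images. Even if none of the extra cups would ever have closed, the script and the people face exactly the same objects, and the answer is unchanged. Go ahead as written, using the treated animals for crowded fields, and report the script's missed and spurious cups against the manual marks.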